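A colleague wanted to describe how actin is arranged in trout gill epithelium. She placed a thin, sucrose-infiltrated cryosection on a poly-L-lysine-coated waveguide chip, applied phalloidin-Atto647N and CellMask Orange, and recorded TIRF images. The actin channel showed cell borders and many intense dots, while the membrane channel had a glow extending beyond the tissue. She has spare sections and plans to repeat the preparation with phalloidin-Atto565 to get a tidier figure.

Her planned repeat is unlikely to help. Either conjugate leaves dense bright deposits on a waveguide when paired with CellMask, whereas phalloidin alone does not. Such deposits look especially intense because excitation peaks at the chip surface.

She should instead give each stain its own chip, using neighboring gill sections. After three 10-minute PBS washes at 37 °C, one gets phalloidin at about 1:100 and the other CellMask at 1:2,000, in PBS for 15 minutes at room temperature. Both need two 5-minute washes, with no liquid shared. A nuclear counterstain will let her match the lamellae, although fine colocalization will be impossible.

The glow is a different matter, since membrane dyes attach to the chip itself. She can reduce it by illuminating through the waveguide until the area beside the gill stops dimming, then recording.

Her existing cell borders remain interpretable, but she should exclude the scattered dots and report them as probable co-staining artifacts. The evidence is only qualitative, so she should compare phalloidin with and without CellMask at identical settings.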